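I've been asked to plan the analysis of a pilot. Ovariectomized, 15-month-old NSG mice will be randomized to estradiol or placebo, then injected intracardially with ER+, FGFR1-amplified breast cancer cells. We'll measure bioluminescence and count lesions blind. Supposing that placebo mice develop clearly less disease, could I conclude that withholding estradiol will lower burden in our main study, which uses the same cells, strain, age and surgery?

Estradiol might alter reporter output, but the lesion counts don't depend on light. The broader issue is exporting a hormone response from one cohort to another, since such responses belong partly to the host. Young mice mislead in this way: aged ones can, for unexplained reasons, support body and brain metastases without ovaries or added estradiol.

For that to distort my inference, pilot and study would have to differ in age. Both use 15-month-old animals, so whatever aging permits is already in the placebo result.

I could draw the ordinary conclusion. I'll report the difference with its confidence interval, and plan the main study directly from the placebo group's head and body burdens.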